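Repeating a measurement reveals nothing about whatever the repeats have in common. When neuroscientists match layers of an artificial network to hearing regions of the brain, the same layer can win in separate groups of listeners. Yet another scoring method, which weights the network's features differently, can select another layer.

Likewise, rabbits given an identical vaccine in different cohorts can make antibodies of different potency, for reasons unknown. Assaying one cohort repeatedly cannot expose this. In both fields, apparent certainty comes from leaving something unvaried.

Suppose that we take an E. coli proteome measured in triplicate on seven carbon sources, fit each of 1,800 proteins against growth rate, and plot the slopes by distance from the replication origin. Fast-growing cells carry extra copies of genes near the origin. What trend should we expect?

Here the study goes unvaried, like the scoring method or the cohort. Its errors and culture conditions probably colour every slope, and even the signs often differ between studies. We might see a decline, nothing, or a rise, and wrongly dismiss gene dosage.

To see the general trend, fit log copy fraction against growth rate separately in every wild-type, steady-state dataset with at least a twofold growth range. Average each gene's slopes, weighting by inverse squared standard error. In E. coli, expect a weak decline towards the terminus, with a correlation near −0.2. Then repeat with about 100 random subsets of conditions at each of several sizes. If the association is still strengthening at full size, report it as a probable underestimate.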